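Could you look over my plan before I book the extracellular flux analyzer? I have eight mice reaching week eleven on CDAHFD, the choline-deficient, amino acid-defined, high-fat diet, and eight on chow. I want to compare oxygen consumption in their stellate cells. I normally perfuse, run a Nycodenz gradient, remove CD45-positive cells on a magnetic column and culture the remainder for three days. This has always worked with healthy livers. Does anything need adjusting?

Your most important change is to add antibiotics during isolation. CDAHFD preparations can be contaminated every time even when chow preparations stay clean, probably because gut bacteria are already in the liver. Sterile handling cannot remove those, and their respiration could be mistaken for that of your cells.

1. Leave the initial EGTA perfusion unchanged. Supplement everything afterward, including the gradient, bead-labeling and column buffers, with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Do this for both groups, since these are working doses that might affect your readout.

2. For the fatty livers, perfuse 50 mL of 375 U/mL collagenase I with 2 U/mL dispase at 6 mL/min. Mince and incubate for 25 minutes at 37°C.

3. Centrifuge at 600 g for 15 minutes, discard the fat and wash in PBS before the gradient. Washing in Gey's solution can cost you cells.

4. Run the column gently, count live cells by hand and plate that day. Include antibiotics in the medium, as the suspension may still not be sterile.

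5. Examine unstained cells under 488 nm excitation beside chow cells. Expect a fragile population of large, green-autofluorescent cells full of droplets. These appear to be stellate cells, despite the usual association of fibrosis with droplet loss. Your column does not select by fluorescence, so oxygen consumption will reflect a mixture.

6. Stain spare cells for desmin, CD45 and F4/80 with labels outside the green channel. The large cells have some macrophage-like gene expression, so check identity even after depletion.

Before committing the cohort, take one mouse per diet through these steps and incubate a well of buffer alongside. Inspect all three daily. The gut origin is unproven, but bacteria appearing only with the diet cells would point to the tissue. Freeze some liver so you can follow up with 16S qPCR.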